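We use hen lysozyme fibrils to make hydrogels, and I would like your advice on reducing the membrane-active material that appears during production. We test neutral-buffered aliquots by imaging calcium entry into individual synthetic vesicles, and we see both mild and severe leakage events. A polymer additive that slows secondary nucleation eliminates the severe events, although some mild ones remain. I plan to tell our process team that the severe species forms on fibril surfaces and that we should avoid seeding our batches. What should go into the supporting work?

Hold that recommendation. So far you can say that the polymer abolishes severe leakage, but its origin is unresolved. Blocking surfaces should spare primary production, so a complete loss raises the possibility that the polymer neutralises oligomers already made. If the severe species is primary, seeding could actually reduce it.

Collect aliquots from early lag through plateau at several lysozyme concentrations, measuring fibril mass alongside. Compare batches with and without polymer at their respective half-times.

Resolve the two species before interpreting anything. Build normalised reference histograms A and B from samples dominated by each, and fit H(n,t) = a(t)A(n) + b(t)B(n). Here n is ions per event, and a and b count the events of each kind. Examine the residuals, and verify that the shapes hold when you dilute to 10–20% responding vesicles.

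Spend most of your effort on timing, seeding and a second inhibitor. For timing, ask whether severe events climb substantially before fibrils do. Fit each species globally with dO/dt = k₁m^p + k₂m^q·M − k₃O, where O is its abundance, p and q are reaction orders, and free monomer m and fibril mass M come from your fibril curves. Early counts above a secondary-dominated fit suggest a primary source.

Then run a batch with about 2% seeds, checking that little lag remains. Secondary products should predominate, and primary ones should be scarce.

Repeat the unseeded reaction with a secondary-nucleation inhibitor chemically unrelated to your polymer. If severe events persist while mild ones fall, that supports a primary origin for the severe species.

Also mix the polymer into untreated material that already contains both species, and recount each. Selective loss would demonstrate neutralisation, though it would not establish binding or disassembly.

Advise your team once these results agree. The approach was developed for recombinant Aβ42, so lysozyme may give different assignments. It also misses inactive oligomers and cannot exclude minor routes.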